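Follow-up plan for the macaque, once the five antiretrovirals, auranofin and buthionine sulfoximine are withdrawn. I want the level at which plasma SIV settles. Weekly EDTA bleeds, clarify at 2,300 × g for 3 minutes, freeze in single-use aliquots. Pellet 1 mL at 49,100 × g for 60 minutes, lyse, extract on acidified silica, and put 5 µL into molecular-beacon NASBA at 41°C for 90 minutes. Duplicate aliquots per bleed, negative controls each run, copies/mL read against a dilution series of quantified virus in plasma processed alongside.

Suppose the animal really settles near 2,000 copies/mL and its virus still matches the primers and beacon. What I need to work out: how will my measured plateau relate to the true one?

The measured plateau should sit close to the true one, near 2,000 copies/mL. Individual bleeds will scatter, as a rough estimate by two- to threefold either way from assay noise and real weekly fluctuation, but their geometric mean should be considerably closer.

There is enough template. One millilitre holds about 2,000 RNA copies. The brief clarification removes cells while leaving virions in suspension, and an hour at 49,100 × g pellets the virus. Assuming an eluate of roughly 50 µL, a 5 µL portion contains about 200 copies before losses, or about 100 at half recovery. That should amplify reliably with matching primers and beacon, and sampling error at that input is only around 10%.

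Routine losses cancel because the standards are virus in plasma, taken through the same pelleting, extraction and amplification. Incomplete recovery lowers the standards and samples alike, leaving the calculated concentration about right.

Could failed extraction or amplification make the plateau look falsely low or undetectable? The negative controls would not reveal that, but a bad reagent batch or failed run would also spoil the dilution series. A lost pellet or a single failed tube would stand out against its duplicate and the neighbouring weeks. To shift the whole plateau, something would have to suppress both aliquots week after week while sparing the standards. There is no good candidate here: EDTA avoids the inhibition associated with heparin, pelleting and silica washing remove most plasma inhibitors, and any residual drug is washed away too and will have cleared from the animal before long. Single-use aliquots also avoid losses from repeated thawing.

Plot log10 copies/mL against time, let any initial rebound peak pass, and average the duplicates over the consecutive weeks that show no trend. Expect a set point of about 3.3 log10 copies/mL.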